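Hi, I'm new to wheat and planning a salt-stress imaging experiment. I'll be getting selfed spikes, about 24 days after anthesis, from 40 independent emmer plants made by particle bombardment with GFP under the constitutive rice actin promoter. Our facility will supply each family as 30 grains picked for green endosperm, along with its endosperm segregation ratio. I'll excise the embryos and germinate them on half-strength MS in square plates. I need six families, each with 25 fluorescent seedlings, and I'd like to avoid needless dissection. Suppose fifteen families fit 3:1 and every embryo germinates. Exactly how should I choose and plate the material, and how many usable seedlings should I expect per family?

We are choosing on endosperm but imaging seedlings, so we should follow both tissues from fertilisation onward. The two sperm cells are genetically identical, as are the egg and polar nuclei, so a green endosperm should sit beside a transgenic embryo. The facility has already removed the null quarter, and we shouldn't multiply 30 by three quarters again. Maternal fluorescence could confuse the picking, but it would mark every grain rather than give 3:1.

After fertilisation, their histories diverge. Bombardment often puts several rearranged copies at one locus, which segregates neatly yet is prone to silencing. Endosperm is relatively undermethylated, while the embryo reinforces methylation as it develops. A family could therefore give a perfect endosperm ratio and mostly dark seedlings, even with a constitutive promoter. Because siblings share the insertion, this risk falls on whole families, and taking any six of the fifteen could leave us short.

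Dosage worries us less, since hemizygotes from a well-expressing line should still be visible. Germination is given, and we can afford five dark seedlings per family. What we lack is evidence of expression in the embryo itself. At 24 days it is large enough to score on excision, provided we rinse off glowing endosperm and compare it with a nontransgenic embryo. Five per family will expose severe silencing, and the good ones still count towards our total. Partial silencing could slip through, which justifies one spare family.

Work through the 3:1 families, excising five embryos each and continuing only where all five fluoresce themselves. Stop at seven passing families, including one spare. Plate all 30 from each, scutellum against the medium, ten per plate, and image the best six families. Expect roughly 27 to 30 fluorescent seedlings per passing family. I'm fairly confident of that, but unsure how many families will fail the embryo check.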